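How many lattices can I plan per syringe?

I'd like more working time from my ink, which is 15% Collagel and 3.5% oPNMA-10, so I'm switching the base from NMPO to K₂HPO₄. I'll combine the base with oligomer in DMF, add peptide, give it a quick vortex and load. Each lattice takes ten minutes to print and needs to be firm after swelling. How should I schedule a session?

With K₂HPO₄, mixing order affects stiffness. Briefly mixing in the peptide last weakens cast gels of your composition, so change that before planning prints around it.

Mix 900 µL of 33.3% peptide with 100 µL of 1.04 M K₂HPO₄ thoroughly for at least 30 s, until the white precipitate clears. Then mix in 1 mL of 7% oligomer and load the syringe. Expect to wait about 12 minutes and then have at least 70 minutes of printing. Plan on about seven lattices, and begin when a test strand holds its shape.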